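A mutation meant to abolish an activity may only lower it, and what survives can be enough for a nearly full response.

The antibacterial protein colicin N needs a surface sugar to make E. coli leak potassium. Deleting the enzyme that attaches the sugar stops the leak. Deleting one that supplies it barely helps, possibly because enough receptor remains for a small dose. A supposed negative therefore needs testing under working conditions.

Our expression facility applies this to requests like the following.

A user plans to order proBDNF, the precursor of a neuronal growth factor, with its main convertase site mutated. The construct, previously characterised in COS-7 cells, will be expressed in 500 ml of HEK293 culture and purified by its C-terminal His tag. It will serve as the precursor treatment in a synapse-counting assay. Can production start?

The site mutation corresponds to the supply deletion, and any mature BDNF to the leftover receptor. It would carry the tag, copurify, and lend the precursor its effects. Unlike the bacterial case, the leak may depend on the host's proteases, so changing cells may cure it.

We only suspect trouble here, but GDF15 R193A resists cleavage in SW480 and yields mature-sized protein in Caco-2, possibly through a backup motif. Before ordering, scan your full precursor for other convertase motifs. Ask us for a small HEK293 pilot with empty vector, wild type and mutant, and a reducing blot of the medium. We scale up only if the mutant's mature band is negligible.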